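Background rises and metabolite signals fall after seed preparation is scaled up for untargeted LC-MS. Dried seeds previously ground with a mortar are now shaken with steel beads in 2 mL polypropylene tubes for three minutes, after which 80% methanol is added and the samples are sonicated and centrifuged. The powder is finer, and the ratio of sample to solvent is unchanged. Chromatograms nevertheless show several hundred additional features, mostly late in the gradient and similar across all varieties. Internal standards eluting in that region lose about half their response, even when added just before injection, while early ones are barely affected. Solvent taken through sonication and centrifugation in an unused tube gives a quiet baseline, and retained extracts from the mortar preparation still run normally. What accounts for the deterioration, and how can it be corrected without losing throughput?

The likeliest cause is steel beads scratching the polypropylene, from which the methanol then extracts additives and oligomers that elute late and suppress ionization. Your quiet blank skipped milling, so it misses this. Oil on the beads or greater lipid extraction from finer powder are the other candidates.

Extract seed-free tubes milled with washed beads and with unwashed beads, alongside unmilled beads in solvent. Features appearing only after milling implicate the tubes, while those confined to unwashed beads indicate oil. If all are clean, suspect seed lipids, and dilute or add a hexane wash.

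To keep throughput, mill dry with solvent-washed beads, then tip the powder, without beads or scraping, into clean, tared tubes before adding solvent. Normalize to transferred mass. Shorter bursts and lighter beads may help, but even reinforced tubes leach once scratched. Debris can travel with the powder, so check that the late standards recover. Otherwise, use stainless steel vials in a multiposition adapter. Include blanks taken through milling and transfer, and re-prepare affected samples, because blank subtraction cannot undo suppression.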